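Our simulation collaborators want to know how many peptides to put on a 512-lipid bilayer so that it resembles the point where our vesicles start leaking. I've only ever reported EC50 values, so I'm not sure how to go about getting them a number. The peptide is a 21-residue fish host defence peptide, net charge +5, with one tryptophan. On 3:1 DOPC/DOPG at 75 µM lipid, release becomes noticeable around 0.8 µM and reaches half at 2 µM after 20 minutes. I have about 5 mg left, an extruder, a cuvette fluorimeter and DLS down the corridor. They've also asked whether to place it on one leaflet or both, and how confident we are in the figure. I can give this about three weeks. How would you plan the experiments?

They need bound peptides per lipid, so measure the bound fraction. Complete binding would give about 5 peptides per 512 lipids at onset and 14 at half release. Send those now as upper limits.

In week one, quantify peptide by absorbance at 280 nm and lipid by phosphate assay. Mix 0.8 and 2 µM peptide with dye-free 100 nm vesicles, from 0 to about 1 mM, matching your leakage buffer, temperature and timing. Record full emission spectra, exciting at 280 nm. Subtract vesicle blanks, correct scattering losses using free tryptophan, and check for aggregation by DLS.

Provided binding blue-shifts the emission, fit two log-normal bands, fixing the free band's position and width from peptide alone. Its amplitude relative to peptide alone gives the free fraction, and the rest is bound. Multiply each upper limit by the bound fraction measured at that dose and 75 µM lipid, since the partition coefficient can vary with both concentrations.

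In week two, measure 20-minute leakage curves at five lipid concentrations from 25 to 400 µM. Plot the dose giving a fixed release against lipid. The slope gives only apparent bound peptide per lipid and may run high even with a good line, possibly because leakage involves steps beyond binding. If the methods disagree, send the spectral figure. Use week three to repeat with fresh vesicles. About 2 mg should cover everything.

Have them start on one leaflet, as in your experiment, while watching for artificial stress from the area mismatch. The same total split across both models the state after translocation.

Expect roughly twofold uncertainty, more if little binds. Suggest simulating half and double your estimate too, and warn them that leakage over minutes may produce no pore in microseconds.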